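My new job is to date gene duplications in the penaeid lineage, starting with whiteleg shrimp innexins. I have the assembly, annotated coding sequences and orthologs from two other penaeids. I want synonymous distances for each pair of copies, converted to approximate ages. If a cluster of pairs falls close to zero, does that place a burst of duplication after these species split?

Normally I would date every intact pair, but that assumes the shrimp duplicated them. Its genome holds multiple copies of a nimavirus, about 280 kb long, whose innexin-like genes apparently pad the family count. Their predicted introns and conserved domains would pass my inspection.

So I'll first align the surrounding contigs, trace the full repeated unit well past the immediate flanks, and examine it with protein and profile searches. Innexins among viral DNA polymerase, capsid and envelope genes go in a separate table. I'll date host duplications using only copies set in ordinary shrimp DNA.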